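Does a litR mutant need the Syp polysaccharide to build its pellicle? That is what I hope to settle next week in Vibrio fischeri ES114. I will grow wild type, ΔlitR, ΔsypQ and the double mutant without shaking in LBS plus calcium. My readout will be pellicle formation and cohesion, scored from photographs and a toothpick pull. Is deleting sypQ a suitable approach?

It is. That deletion causes trouble when LitR's effect on a sypA reporter in nonclumping cells is taken to represent normal biofilms. You are scoring the pellicle itself, with no reporter involved, so removing the polysaccharide tests your question directly.

Inoculate replicate cultures at equal density, photograph them at the same age and score cohesion without knowing the genotypes. Compare each sypQ mutant with its parent. If ΔlitR makes a cohesive pellicle and the double mutant does not, conclude that the cohesive pellicle requires Syp.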